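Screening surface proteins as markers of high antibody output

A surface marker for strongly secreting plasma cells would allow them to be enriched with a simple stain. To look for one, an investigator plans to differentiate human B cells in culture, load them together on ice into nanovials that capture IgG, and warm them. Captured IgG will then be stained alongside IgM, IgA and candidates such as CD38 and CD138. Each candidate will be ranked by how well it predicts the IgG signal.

Mix soluble anti-IgG into the cells before they touch the nanovials. Without it, nanovials holding IgM-positive cells from these cultures gain IgG signal even during cold loading, and markers are ranked against a partly false measurement.

A working recipe is 244,000 cells in 50 µL plus 5 µL of blocker, giving 25 µg/mL before further dilution. Combine this, unwashed, with about 1.4 nanovials per cell on ice, add 1 mL of biotin-free medium, and let it rest there for one hour. Strain and rinse twice with 1 mL of wash buffer so that blocker cannot compete for subsequent secretion. Rotate for 30 minutes at 37 °C in blocker-free medium, then stain on ice.

Why should a non-secretor's nanovial light up at all? The likely source is IgG from other cells, either released in the cold or carried over from culture, although cross-reactive binding is also possible. The decision does not depend on settling this, because blocking reduces the signal whatever its origin. Block by default, read the remaining background from IgM- or IgA-positive cells, and rank markers by secretion above it.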